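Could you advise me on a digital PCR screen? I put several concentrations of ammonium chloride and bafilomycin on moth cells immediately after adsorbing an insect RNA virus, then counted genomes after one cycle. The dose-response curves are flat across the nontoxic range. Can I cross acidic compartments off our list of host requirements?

Crossing them off now could discard a real requirement. A dose that does nothing when present throughout can inhibit strongly when introduced during exponential growth, though nobody knows how commonly. Fix one dose per drug and map genome accumulation over a synchronized cycle. Begin treating separate wells after adsorption, then at closely spaced points before, within and after the steep increase. Harvest together and calculate log10(treated/control) against identically handled wells, measuring titer too. Drop the candidate only if every timing is ineffective and you have confirmed that the vesicles were neutralized.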